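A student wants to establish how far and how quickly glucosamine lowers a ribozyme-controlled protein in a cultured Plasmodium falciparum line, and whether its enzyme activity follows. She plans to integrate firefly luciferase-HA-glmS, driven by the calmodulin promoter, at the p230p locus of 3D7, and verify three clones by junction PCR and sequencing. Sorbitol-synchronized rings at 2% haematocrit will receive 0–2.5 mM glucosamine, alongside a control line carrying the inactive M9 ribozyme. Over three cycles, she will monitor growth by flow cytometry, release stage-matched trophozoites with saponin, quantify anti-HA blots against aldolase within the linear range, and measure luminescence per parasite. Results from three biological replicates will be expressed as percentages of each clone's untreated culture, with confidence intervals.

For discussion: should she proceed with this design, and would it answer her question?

The first thing I want to know is whether anything besides ribozyme cleavage could lower both the HA band and the light output. Glucosamine can slow parasites at the upper end of this range, and calmodulin promoter activity varies through the cycle, so delayed development could resemble knockdown. However, she follows growth, compares stage-matched trophozoites and treats an M9 line identically. Toxicity or a direct effect on luciferase should appear in that control too.

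Could sample preparation lose the protein unnoticed? Saponin opens the red cell and parasitophorous vacuole membranes, which would matter for an exported or secreted reporter. This luciferase has no targeting signal and should stay in the parasite cytosol with aldolase. Washing the released parasites also removes most of the haemoglobin that would absorb emitted light. Any constant effect of the HA tag on activity cancels when each clone is compared with its own untreated culture.

I also wonder about the construct. Disrupting p230p matters for mosquito transmission, but the locus is dispensable in asexual culture, and sequencing three clones covers faulty integration. Some cleavage without added glucosamine could lower starting expression, yet she is asking what adding glucosamine does, so untreated cultures are the right denominator.

That leaves timing and interpretation. The ribozyme destabilizes RNA, so protein loss depends on turnover and dilution through growth, and another target could respond differently. Her question concerns a ribozyme-controlled protein in one line, which this reporter satisfies. Trophozoite sampling resolves the decline cycle by cycle, a sensible scale given the stage-dependent expression. Because blotting and luminescence measure abundance and activity separately, she can also see whether they diverge.

I am fairly confident that none of these risks is likely to mislead her, and she should proceed as planned. The design should show how far this reporter falls, how quickly it does so across three cycles, and whether its enzyme activity follows.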